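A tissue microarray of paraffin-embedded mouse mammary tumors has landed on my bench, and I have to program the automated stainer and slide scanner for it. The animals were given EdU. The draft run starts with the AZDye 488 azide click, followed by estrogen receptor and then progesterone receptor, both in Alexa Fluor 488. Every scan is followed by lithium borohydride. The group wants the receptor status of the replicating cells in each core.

I need to reorder this run. Borohydride will erase the green antibodies, but the clicked EdU will keep shining even with an extra treatment, making replicating cells appear positive for both receptors. I will stain, scan and bleach each receptor first, verifying a blank green image each time. The click goes last, since earlier borohydride does not noticeably weaken it. Anything added afterward gets another color. This behavior is known only qualitatively, from mouse paraffin tissue, so I will bleach and rescan the finished array at unchanged exposure to check it here.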